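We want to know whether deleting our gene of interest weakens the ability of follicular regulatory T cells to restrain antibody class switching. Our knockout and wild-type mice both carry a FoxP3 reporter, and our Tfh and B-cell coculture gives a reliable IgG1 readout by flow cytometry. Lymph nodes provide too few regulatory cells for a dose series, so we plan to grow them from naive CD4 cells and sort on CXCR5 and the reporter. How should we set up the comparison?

Generate the suppressors from both genotypes in a single 3.5-day culture containing TGF-β, anti-IFN-γ and anti-IL-4, with no IL-2 added or neutralised. Your comparison depends on both sets of cells really containing FoxP3.

The tempting route is to make Tregs and then give them IL-6, IL-21 and anti-IL-2. Although Tregs recovered from immunised mice withstand those two cytokines, most culture-induced cells that gain CXCR5 this way lack FoxP3. Some may still glow with leftover reporter, so poor suppression could reflect what you sorted instead of what your gene does. TGF-β can induce both markers without that help.

1. Prepare flat-bottom 96-well plates with a coating of 2 µg/mL anti-CD3 and 2 µg/mL anti-CD28.
2. Plate each genotype at 4×10⁴ naive cells per well in 200 µL complete RPMI. For more cells, fill more wells, as crowding probably shifts IL-2 levels.
3. Supply all three additives straight away, since even a day's wait for TGF-β largely forfeits CXCR5. Titrate from 5 ng/mL TGF-β and 10 µg/mL for each antibody.
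4. Run gating controls in a pilot by omitting TGF-β, adding IL-2, or adding IL-6 with IL-21.
5. Without replating, sort double-positives on day 3.5. Plan on about 40% for wild-type cells, but let your pilot confirm this, as the estimate comes from just one group.
6. Stain part of each sort for FoxP3 protein. The cells should also be Bcl6-high, PD-1-high, CD25-low, GITR-positive and c-Maf-positive.
7. Add matched numbers to your cocultures across the dose series, and measure IgG1 switching against wells without suppressors.

Record the single-positive populations too, because your deletion could alter IL-2 production. A surplus of FoxP3-only cells suggests too much IL-2, provided TGF-β went in on time, while a surplus of CXCR5-only cells suggests too little. Finally, confirm any defect at one dose with freshly isolated Tfr cells.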